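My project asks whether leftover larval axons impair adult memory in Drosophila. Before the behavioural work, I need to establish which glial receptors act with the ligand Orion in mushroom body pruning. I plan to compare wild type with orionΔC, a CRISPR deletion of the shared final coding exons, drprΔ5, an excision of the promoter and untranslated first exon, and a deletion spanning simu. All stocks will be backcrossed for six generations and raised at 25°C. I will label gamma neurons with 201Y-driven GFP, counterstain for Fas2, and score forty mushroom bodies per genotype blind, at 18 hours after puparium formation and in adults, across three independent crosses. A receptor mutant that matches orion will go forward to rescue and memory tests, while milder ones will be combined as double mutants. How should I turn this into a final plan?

The comparison depends on each mutant really lacking its protein, because I intend to read a mild phenotype as evidence that receptors share the work. Backcrossing, constant temperature, blind scoring and independent crosses deal reasonably with background and observer effects. Scoring both pupae and adults separates delayed pruning from lasting failure, and Fas2 helps distinguish leftover gamma axons from the adult alpha and beta core fibres that 201Y also labels.

The simu deletion removes the gene, so residual product is not a concern. The orionΔC allele could yield a truncated protein, but it removes coding sequence from both isoforms, and a strong pruning defect would still give me a usable benchmark.

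The drprΔ5 allele is different, because it removes a promoter and an untranslated exon while leaving the reading frame intact. Transcription from another start site, or from sequence left by the excision, could still run through those exons and make functional Draper. I do not know that this happens in pupal glia, but even a little receptor might support substantial pruning. I would then see a milder defect than in orion, infer a second receptor, and spend months on double mutants. Enhancement by simu would appear to confirm that reading, although a weakened single pathway could behave the same way. More brains would not expose the mistake, and a blank whole-animal western could miss expression in a few glia.

I will keep the design and add one genotype, a drpr allele with a deletion or early frameshift in coding sequence shared by all isoforms, backcrossed and scored alongside the rest. That allele will decide Draper's place. If it matches orion while drprΔ5 is milder, I will treat drprΔ5 as a probable partial loss and take the coding null into glial rescue and memory tests, remembering that a matching phenotype suggests a shared pathway without proving binding. If it is also milder, I will build the simu double mutant with it.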